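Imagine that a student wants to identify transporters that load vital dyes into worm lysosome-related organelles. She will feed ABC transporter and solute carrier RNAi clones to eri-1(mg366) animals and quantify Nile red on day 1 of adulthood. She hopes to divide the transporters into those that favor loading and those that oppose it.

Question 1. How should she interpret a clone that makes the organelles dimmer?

Answer. The usual reading is that the transporter favors loading and that wild type would show a gentler drop, but this assumes that direction carries over between strains. It often does, yet certain knockdowns push Nile red one way in eri-1 and the other way in N2. She should therefore measure all her hits, bright and dim, in four biological replicates of N2. She then plots log(clone / own vector control) for one strain against the other and keeps the clones whose signs conflict. The replicates must be consistent enough to separate these from effects that simply approach zero.

Question 2. Suppose that a clone dims eri-1 but brightens N2. What comes next?

Answer. She tests the strains alongside each other, because separate runs could have produced the conflict. Both get the same bacterial cultures and are scored at the same stage, with empty vector for reference and pgp-2 RNAi as a control known to reduce the signal. She also checks that the worms have reached adulthood with intact intestines. If the conflict survives in healthy animals, she uses a mutant allele or rescue to find which response reflects loss of the transporter throughout the worm.

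Question 3. Must she explain the conflict before classifying the transporter?

Answer. No. More complete knockdown, knockdown in additional tissues and the physiology of eri-1 are no more than candidate explanations. Afterward she could dilute the RNAi bacteria and then compare gut-restricted with neuron-restricted RNAi, though whether this will resolve such cases is unknown. If dilution turns eri-1 toward brightening, RNAi strength is involved, by way of either depth or spread. Contrary effects in gut and neurons would indicate spread.

She should classify same-direction hits as planned, and treat conflicts that vanish in the shared test as likely products of the run. For a lasting conflict in healthy worms, she should keep the transporter, present both strains' results, and classify it by the mutant or rescue.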